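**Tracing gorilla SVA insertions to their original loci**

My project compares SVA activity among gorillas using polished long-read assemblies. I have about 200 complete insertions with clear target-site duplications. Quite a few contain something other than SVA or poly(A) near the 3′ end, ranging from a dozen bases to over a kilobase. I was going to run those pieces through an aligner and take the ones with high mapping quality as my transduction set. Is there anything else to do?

These pieces arise when an SVA transcript includes downstream DNA, which is then copied into a new site. Sometimes only the parent's target-site duplication (TSD) comes along, giving as little as 9 bp or so. A parent can also spread the same flank to several offspring. Both situations produce poor mapping quality, so your filter would discard real events.

For long pieces, keep all strong alignments, with repeats unmasked. A hit with a trailing poly(A) tail, or one sitting with an SVA between a single pair of TSDs, is probably a sibling. Look for the locus with neither feature. Finding it in another ape adds support.

For tiny pieces, shortlist parents by subfamily and shared variants, searching your own insertions as well as the reference. Align the entire insertion against each parent plus flank. Make the call if the piece matches what immediately follows the parent's tail, TSD first. Leave the rest unresolved.

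This reasoning comes from human SVAs, and its error rate is not established. Use unrelated gorilla SVA flanks to see at what length accidental matches become common.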